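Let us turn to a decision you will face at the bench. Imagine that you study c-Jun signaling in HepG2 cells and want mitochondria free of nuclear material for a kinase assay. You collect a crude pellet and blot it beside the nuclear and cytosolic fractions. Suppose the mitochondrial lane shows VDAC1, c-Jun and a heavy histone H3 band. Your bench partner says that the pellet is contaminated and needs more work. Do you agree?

You should. That verdict is unsafe when it rests on c-Jun or Jun-D alone, since both proteins live in the mitochondria of HepG2 cells as well as in their nuclei. But look at what else is in this lane. Histone H3 is a chromatin protein, and mitochondria do not wrap their DNA in histones. Wherever the c-Jun came from, nuclear material is in your tube, and the ordinary reading holds. Resuspend the pellet, spin out the nuclear debris at low speed, and collect the mitochondria again.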